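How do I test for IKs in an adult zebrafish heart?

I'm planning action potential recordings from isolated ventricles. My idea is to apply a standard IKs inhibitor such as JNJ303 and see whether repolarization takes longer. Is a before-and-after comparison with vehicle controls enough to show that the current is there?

No. JNJ303 lengthens these action potentials at 10 µM, a concentration that leaves expressed zebrafish Kv7.1/KCNE1 almost unblocked. Vehicle controls cannot tell you its target.

Use 100 µM chromanol 293B, added on top of 10 µM E4031 after 30 minutes' pretreatment and a new baseline. Keep time-matched single-drug controls. You want a bigger percentage APD80 increase than chromanol gives alone, a mainly late delay (APD80 minus APD25), and voltage clamp evidence of zebrafish channel block. The bigger increase isn't statistically established, so don't rely on it alone. Name IKs only with all three.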